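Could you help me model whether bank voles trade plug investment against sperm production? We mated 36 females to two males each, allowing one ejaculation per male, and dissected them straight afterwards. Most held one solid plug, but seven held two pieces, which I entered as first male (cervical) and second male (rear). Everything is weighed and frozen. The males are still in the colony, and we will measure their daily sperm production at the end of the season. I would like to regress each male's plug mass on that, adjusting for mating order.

A regression on that spreadsheet could credit first males with material their rivals made. In bank voles, a cleanly separated cervical piece can contain both males' protein, leaving only part of the second male's plug in the rear piece. His value is then too low, and the first male's retained mass is too high by the same amount. A mating order term cannot repair an unknown error in each female.

1. Keep the position and mass of every piece, plus each female's total.
2. Set both males' plug masses to missing for the seven split plugs and any others you suspect are mixed. Report how many you excluded.
3. Keep these females in any retention analysis, marking visual judgements as unconfirmed.
4. Rest each male for at least a week, mate him alone to a fresh female, and weigh that plug. Regress this mass on sperm production. Seminal vesicle mass can substitute once you have checked that it predicts single-male plug mass in your colony.

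Your solid plugs probably belong to second males, but plugs can fuse. Confirming origin would require new matings with labelled animals.

1. Feed one male of each pair a diet with half its lysine carbon-13 labelled for at least 40 days. Give the other a matched unlabelled diet.
2. Sample both ends of solid plugs and both halves of every separate piece.
3. Digest with trypsin, run mass spectrometry, and select an abundant plug peptide with one lysine that appears in all samples.
4. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas. Confirm from single matings that r, his own protein's heavy fraction, is about 0.5.
5. Check that other plug peptides agree.

Composition can vary along a plug, so multiplying a local share by total mass will not reliably fill your missing values.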